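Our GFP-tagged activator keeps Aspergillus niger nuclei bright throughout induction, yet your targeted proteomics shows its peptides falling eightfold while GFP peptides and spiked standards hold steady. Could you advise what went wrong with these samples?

Most likely nothing went wrong with the samples, and the activator is being degraded or processed while its GFP survives. GFP resists proteolysis, so fluorescence and GFP peptides can outlast the protein they were attached to. Steady standards argue against instrument drift or losses after spiking, and steady GFP argues against a general extraction failure. Bright nuclei with dark cytoplasm don't rule this out. A remnant may retain a nuclear localization signal, or GFP released inside nuclei may simply stay there, since it appears to cross nuclear pores poorly in Trichoderma reesei. That may not hold in A. niger, so image a strain expressing GFP alone to see whether it equilibrates between nucleus and cytoplasm.

The next possibility is that the activator is intact but the measured peptides become modified on induction, particularly by phosphorylation, and so disappear from a targeted assay. That is plausible if only one or two peptides were followed, but unlikely if several distant ones fall together. Third, A. niger proteases could be cutting the fusion during extraction, especially if induction raises their levels. Spiked peptides wouldn't necessarily reveal that.

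The quickest check is an equally loaded anti-GFP blot across the time course, with an untagged control. Snap-freeze the mycelium as you image each time point, grind it frozen, and extract straight into TCA or hot SDS, alongside your usual preparation. Loss of the full-length band with a product at about 27 kDa (free GFP) or larger indicates cleavage, and if that happens only in the usual preparation, it is an extraction artifact. A persistent full-length band, perhaps shifted upward, favors modification, which you can test by treating with phosphatase before digestion.

It's also worth plotting each peptide by its position in the protein. If those nearest the tag hold steady while the rest fall, that roughly locates the cut. For the next run, include three or more peptides spread along the activator, avoiding likely modification sites.

If cleavage is confirmed, use the full-length band, the peptides or a small epitope tag at the other end to follow abundance, rather than nuclear brightness. For specifically nuclear amounts, blot nuclear fractions. Measure a target transcript alongside, because some fungal activators are switched on by processing or turned over fastest when active.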